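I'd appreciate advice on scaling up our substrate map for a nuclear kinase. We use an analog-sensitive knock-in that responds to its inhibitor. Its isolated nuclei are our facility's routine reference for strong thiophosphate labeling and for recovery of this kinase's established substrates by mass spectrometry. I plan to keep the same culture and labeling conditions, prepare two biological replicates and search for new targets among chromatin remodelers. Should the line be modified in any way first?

No, use it as it is. A line needs additional analog-sensitive kinase when its nuclei label too poorly to reveal substrates. That happens with CDK12 in HCT116, even though the knock-in is readily inhibited. Your nuclei already give a strong signal and return the established targets under the conditions you will use, so there is no shortfall to correct. Overexpression would add a risk of labeling proteins that the kinase normally leaves alone.

Label your two replicates as usual, digest the protein and purify the thiophosphorylated peptides. Alongside them, process wild-type nuclei with analog and knock-in nuclei with ordinary ATP. Accept sites that occur in both replicates and in neither control.

Next, see which remodeler sites lose phosphorylation when you inhibit the kinase in living knock-in cells. If it has a redundant paralog, an unchanged site may still be a real target, so include an inhibitor of both where one exists. Reserve purified kinase assays for the hits you intend to pursue. Go ahead and grow the existing line for the full map.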